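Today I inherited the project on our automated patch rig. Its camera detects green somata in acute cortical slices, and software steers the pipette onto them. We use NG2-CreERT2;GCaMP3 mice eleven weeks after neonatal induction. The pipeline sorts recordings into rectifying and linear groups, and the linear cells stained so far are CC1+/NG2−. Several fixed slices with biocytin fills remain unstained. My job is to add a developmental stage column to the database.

First I must set the default for linear, CC1+/NG2− cells to "differentiating (putatively premyelinating)," with a note that live fluorescence selected them. The camera needs a visible soma just as I would, and GCaMP3 grows dim as these cells mature. Myelinating cells will tend to fall below its threshold. Entering "mature" would feel natural at eleven weeks, but the markers and the linear curve both arrive before myelin does.

I can test that default by staining the spare slices for myelin basic protein (MBP). They are thick, so I will use 1% Triton and four nights in primary antibody. A negative will count only if myelin beside the cell stains at that depth. I will follow branches through confocal planes about 0.3 µm apart, since a projection could lay someone else's sheath over my cell. Any fill continuous with MBP+ sheaths gets relabeled as myelinating.

Evidence for the fading is only descriptive, so I cannot say how much our rig misses. I will amplify fixed sections with anti-GFP and see whether sheath-bearing cells emerge.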